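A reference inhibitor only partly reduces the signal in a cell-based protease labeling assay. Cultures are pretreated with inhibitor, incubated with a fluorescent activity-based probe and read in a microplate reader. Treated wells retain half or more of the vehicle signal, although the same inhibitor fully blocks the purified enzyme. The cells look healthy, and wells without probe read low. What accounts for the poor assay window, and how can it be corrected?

The likeliest cause is probe fluorescence unrelated to target activity. A plate reader counts retained free probe and off-target labeling along with the labeled protease, and wells without probe control for neither.

The quickest test is to lyse vehicle and inhibitor wells, run equal protein on SDS-PAGE and scan for fluorescence, keeping the dye front on the gel.

- If the target bands disappear and little else is labeled, the residual signal is unreacted probe. Titrate the probe down, shorten labeling and add three washes plus a 30 minute chase in probe-free medium. Cell-free wells with probe will reveal binding to plastic. A quenched probe also helps.
- If the target disappears but other bands persist, the probe labels proteins that the inhibitor does not block. Use less probe or a more selective one, and label without serum if albumin appears near 66 kDa.
- If the target band persists, inhibition in cells is incomplete, since potency against purified enzyme does not guarantee access. Titrate the inhibitor, pretreat for an hour and keep it present during labeling. Use a permeable compound, such as E-64d rather than E-64 for cysteine cathepsins. Keep labeling short with reversible inhibitors, which covalent probes gradually outcompete.

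Knockout cells or a saturating, permeable inhibitor can define the true background. If the window remains narrow, quantify the target band by gel instead.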